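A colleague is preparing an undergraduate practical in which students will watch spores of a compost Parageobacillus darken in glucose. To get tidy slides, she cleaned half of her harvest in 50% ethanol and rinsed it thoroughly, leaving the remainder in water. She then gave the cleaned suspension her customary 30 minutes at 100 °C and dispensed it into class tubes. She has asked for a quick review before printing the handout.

Cleaning with ethanol and then heat-activating is what most instructors would do, but the class will probably see almost nothing happen. The ethanol had already activated these spores. Heating afterwards can reduce germination to one spore in twenty or fewer, despite thorough rinsing.

She should refill the tubes from the reserved half, using a single treatment. An hour in 50% ethanol at 25 °C, followed by four water washes, is sufficient. So is heating water-washed spores at 100 °C for 30 minutes and putting them on ice. Any new harvest should follow four days of sporulation at 55 °C.

Her isolate may differ from the few strains examined so far, so a rehearsal is worthwhile. With three separate harvests, she should compare no treatment, each treatment alone, and ethanol followed by heat, at 55 °C with and without 100 mM glucose. Counting dark and grey forms among 100–150 spores at zero and four hours will show which to use. The original tubes may still hold living spores, which plating on rich agar would reveal.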